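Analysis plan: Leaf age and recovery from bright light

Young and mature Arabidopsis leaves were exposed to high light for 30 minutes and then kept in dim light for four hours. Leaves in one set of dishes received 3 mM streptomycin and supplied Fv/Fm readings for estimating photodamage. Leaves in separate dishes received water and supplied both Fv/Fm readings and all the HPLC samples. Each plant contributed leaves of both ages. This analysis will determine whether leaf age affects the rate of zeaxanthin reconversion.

We first considered whether the inhibitor could influence the pigment outcome. Leaves containing streptomycin can epoxidise zeaxanthin more slowly even when their Fv/Fm resembles that of controls. This would matter if their pigments stood in for those of untreated leaves, or the reverse. Here every pigment sample comes from a water-treated leaf, and the question concerns normal reconversion. The standard analysis therefore applies without adjustment.

The outcome will be the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z), with V, A and Z denoting violaxanthin, antheraxanthin and zeaxanthin. We will report its value at the end of exposure for each age, to show whether recovery begins from comparable levels.

We will then fit an exponential decline, allowing both starting level and rate to vary with age and including plant as a random effect. The primary result will be the difference in rate constants with its 95% confidence interval. Fluorescence from the streptomycin dishes will be summarised separately as the photodamage estimate.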